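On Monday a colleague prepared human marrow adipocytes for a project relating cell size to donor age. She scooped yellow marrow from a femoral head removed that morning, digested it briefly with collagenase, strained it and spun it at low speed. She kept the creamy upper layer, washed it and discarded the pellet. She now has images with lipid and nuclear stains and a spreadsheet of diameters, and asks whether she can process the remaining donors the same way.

A creamy layer forms when cells carry enough fat to be lighter than the buffer. Taking f as the share of cell volume occupied by lipid, density is close to 0.91f + 1.06(1 − f) g/mL. Cells rise once f passes about 0.4, which corresponds to a single droplet three quarters as wide as the cell.

Discarding the pellet is risky when adipocytes have been differentiated in culture. After six days of induction, OP9 marrow stromal cells should be expected to sediment at all stages, some 7–40 µm across and often over 35 µm. Cultures of human marrow stromal cells, C3H10T1/2 or mouse ear mesenchymal cells can instead yield floaters. Since the cause of this variation is unknown, cultured material needs both fractions checked, followed by washing of any floating layer or gentle size sorting of adipocytes that sink.

Her cells, however, came directly from that morning's femoral head. They matured in the body, and each is almost entirely occupied by one droplet. They are well beyond the threshold for floating, so keeping the upper layer was correct. She has no need to recover the pellet or add a sorter, and can continue as follows.

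1. Digest the fresh marrow under the same conditions for each donor.
2. Pass it through mesh coarse enough to admit large adipocytes.
3. Centrifuge at low speed and move the upper cell layer with a wide-bore pipette, avoiding any clear oil above it.
4. Wash in warm buffer, let the cells rise again and remove the liquid underneath. The pellet of blood and stromal cells can go.
5. Mix gently just before loading the chamber, since the cells rise quickly.
6. Image promptly and measure intact cells with nuclei, leaving out free droplets.
7. Summarize diameters for each donor and relate those summaries to age.

Monday's preparation can stay in the data set.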